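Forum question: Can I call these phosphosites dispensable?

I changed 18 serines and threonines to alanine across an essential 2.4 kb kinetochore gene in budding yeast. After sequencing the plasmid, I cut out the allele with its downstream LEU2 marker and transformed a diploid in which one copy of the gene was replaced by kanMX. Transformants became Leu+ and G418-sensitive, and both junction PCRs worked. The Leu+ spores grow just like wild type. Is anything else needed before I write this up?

Best answer: Marker exchange and junction PCR tell you where LEU2 landed, but they cannot tell you which alanine codons arrived with it. Your diploid's other chromosome carries the wild-type gene, which could erase substitutions through recombination or repair. If the full mutant is lethal, your healthy spores could be precisely those that lost the critical changes.

Amplify the entire gene from genomic DNA of haploids from several independent transformants, and read all 18 codons. Look hardest near the fragment ends and far from LEU2. Mixed peaks suggest an extra wild-type copy. Nobody can give you a reliable loss rate, so your own reads must settle it.

Also check for four viable spores and 2:2 marker segregation. If Leu+ spores die in any line, sequence that parent's integrated allele.

Treat reverted sites as untested. If they keep reverting, put the complete allele with its native promoter on a centromeric plasmid, recover deletion haploids carrying it, and sequence again. Compare them with wild type on the same vector. Normal growth then shows that the confirmed sites are dispensable under your conditions.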